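Nickel columns are meant to capture proteins by an attached histidine tag. Yet some proteins fused to positively charged peptides flow straight through, possibly because the tag is concealed. Incubating the extract with a mild detergent improves their capture.

Another method identifies lipid-anchored proteins by their movement into detergent. Aggregated ones partly stay behind in water, probably with the anchor buried, and are misclassified unless first unfolded. Each method overlooks a target whose handle is unavailable.

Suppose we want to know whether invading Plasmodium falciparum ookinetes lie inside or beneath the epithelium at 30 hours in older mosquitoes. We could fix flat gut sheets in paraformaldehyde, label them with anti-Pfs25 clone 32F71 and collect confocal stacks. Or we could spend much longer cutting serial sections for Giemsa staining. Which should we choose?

The quicker route depends on one molecular handle surviving treatment. When a handle is blocked or bent, its owner drops out of the count. Our handle is the epitope, and losing it would make an invaded epithelium seem untouched. We have no established way to restore it.

Choose the sections. Clone 32F71 apparently fails on paraformaldehyde-fixed ookinetes, probably because the epitope is altered, and uninfected controls won't tell you. Cut blood-filled guts into complete, oriented series at 2 µm, allowing 300–400 sections each. Stain with Giemsa, examine at 400–1000×, and track parasites between sections to avoid counting them twice. Use sheets only with a stain separately validated on infected material.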